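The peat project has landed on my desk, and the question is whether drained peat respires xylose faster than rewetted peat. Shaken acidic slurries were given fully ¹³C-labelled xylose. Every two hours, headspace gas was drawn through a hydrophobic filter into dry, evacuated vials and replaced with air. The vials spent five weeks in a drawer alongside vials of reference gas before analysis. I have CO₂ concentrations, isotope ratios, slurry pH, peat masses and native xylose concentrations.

Five weeks makes me think about what could happen inside a vial. Stored slurry water can gain labelled CO₂, even when poisoned with mercury, if surviving cells have labelled substrate left to eat. That is when I would want frozen aliquots to compare against substrate loss. These vials held only gas, however. Xylose is not volatile, and it stayed in the bottles with the microbes, so the usual treatment applies.

I will check the stored reference gas for leakage, then multiply each CO₂ amount by its ¹³C atom fraction above natural abundance. To that I will add the label dissolved in the slurry, calculated from solubility and pH, and the label removed in previous gas samples.

Next I will fit the cumulative total against time over the linear period. Dividing each slope by dry peat mass and by the labelled share of the xylose pool gives the rate of xylose carbon respiration. I can then compare drained and rewetted peat, treating each independent bottle as one replicate.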